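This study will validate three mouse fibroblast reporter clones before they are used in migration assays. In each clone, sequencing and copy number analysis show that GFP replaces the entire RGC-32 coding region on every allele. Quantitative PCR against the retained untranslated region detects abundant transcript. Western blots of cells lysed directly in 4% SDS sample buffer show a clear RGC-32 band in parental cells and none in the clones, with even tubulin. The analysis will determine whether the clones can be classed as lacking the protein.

**Interpretation.** The blank lanes will be read as the expected loss of RGC-32. Abundant mRNA without a band calls for comparing lysis with and without 300 mM NaCl when the transcript can encode the protein, because SDS alone may recover too little to reveal weak expression. These clones have no coding region left. Their transcript comes from the reporter allele, so there is no RGC-32 for a different buffer to recover, and standard lysis will be retained.

**Measurements.** Each clone will be blotted at three separate passages beside parental cells, using equal cell equivalents. Unsaturated signals will be corrected for background and normalized to tubulin. A dilution series of parental lysate will define the detection limit.

**Acceptance.** A blot will count only if the parental band is clear and loading is comparable. A clone will be accepted when its genotype is confirmed and it lacks the specific band at every passage. Accepted clones will proceed to migration assays, and the transcript signal will be reported as continued activity of the locus.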